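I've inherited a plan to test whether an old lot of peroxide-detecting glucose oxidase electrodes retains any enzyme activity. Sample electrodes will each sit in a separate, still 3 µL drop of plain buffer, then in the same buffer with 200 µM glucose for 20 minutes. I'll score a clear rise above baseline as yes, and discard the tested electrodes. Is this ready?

Here is a sensor reading its own reaction product with nothing to rinse it away. Trapped product can inflate a signal, and in an uptake experiment, peroxide would risk making glucose look higher than it is.

It may well collect in these drops too. To mislead me, though, it would have to turn a no into a yes, since I'm never converting current to concentration. Each electrode is alone, so any peroxide generated on adding glucose comes from its own working enzyme. Accumulation only makes a true positive clearer, and an inactive coating has nothing to accumulate. I'll run the plan as written.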